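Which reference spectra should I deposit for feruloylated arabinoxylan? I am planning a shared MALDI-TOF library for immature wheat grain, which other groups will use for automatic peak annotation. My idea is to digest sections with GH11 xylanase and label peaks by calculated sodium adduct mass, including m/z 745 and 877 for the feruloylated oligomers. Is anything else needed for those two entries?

Take those entries from a digest containing both xylanase and acetylxylan esterase, and deposit a xylanase-only spectrum beside it.

With xylanase alone, young wheat gives strong acetylated oligomers at 743 and 875. Their M+2 isotopes land on your two masses, so your library could teach everyone's software to call an isotope ferulate. With the esterase included, small peaks assigned to feruloylated oligomers are visible in average spectra. That is established for one cultivar, so check yours.

Treat neighboring sections with GH11 at 4.6 U/mL, with or without Orpinomyces CE6 esterase, for 3 h at 40 °C in saturated humidity. Step up the esterase until the ladders spaced by 42 Da are gone.

Record the enzymes in each entry and state that the assignment rests on mass. Don't copy the labels onto the xylanase-only spectrum, since it remains open whether those ions exist before esterase treatment. Use that spectrum for your acetylated entries, and deposit 745 and 877 as feruloylated only if they outlast the ladders.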